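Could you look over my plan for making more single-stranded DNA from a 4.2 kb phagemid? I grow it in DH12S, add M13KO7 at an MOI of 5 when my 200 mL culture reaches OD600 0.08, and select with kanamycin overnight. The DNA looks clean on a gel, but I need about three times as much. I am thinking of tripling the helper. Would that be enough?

The OD600 of 0.08 is what stands out. With this host and helper, yield follows how many cells are infected at the outset, and your dose already reaches nearly all of them. Wait until OD600 0.6 and keep MOI 5, which means about 5 × 10¹¹ pfu for your flask. Expect several times more DNA. Do not dilute afterward, because later growth will not multiply production and dilution can eliminate it. Results differ between labs, so confirm the gain on a gel using equal culture volumes infected at each density.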